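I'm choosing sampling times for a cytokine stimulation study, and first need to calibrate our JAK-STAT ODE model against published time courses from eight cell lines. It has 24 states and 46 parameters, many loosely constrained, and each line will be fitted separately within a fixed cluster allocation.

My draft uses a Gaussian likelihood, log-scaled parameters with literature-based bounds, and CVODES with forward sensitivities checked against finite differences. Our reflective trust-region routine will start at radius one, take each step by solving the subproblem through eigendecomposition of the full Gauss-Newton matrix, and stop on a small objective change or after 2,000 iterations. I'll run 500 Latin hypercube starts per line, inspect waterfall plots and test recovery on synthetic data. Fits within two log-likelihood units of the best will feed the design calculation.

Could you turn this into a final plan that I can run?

Most of your draft can stand. Decomposing a 46 by 46 matrix costs almost nothing beside integrating roughly 1,100 state and sensitivity equations. A starting radius of one is reasonable in log space and soon adapts, while the finite-difference check covers derivative errors.

The full subproblem solution does, however, let steps run far along nearly flat directions, where Gauss-Newton curvature is least trustworthy. With many loose parameters, those steps may repeatedly hit bounds or be rejected, shrinking the radius. Your stopping rule could then mistake tiny progress for convergence, while other starts consume 2,000 iterations. I consider this plausible rather than certain, but waterfall plots would reveal it only after the allocation was spent, and could make stalls resemble local minima.

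The two-unit cutoff also determines what uncertainty your design sees. Well-converged starts may give almost identical trajectories even where the data permit quite different ones, so you could overlook the most informative sampling times. Synthetic recovery would not by itself fix that.

Run the derivative checks and synthetic recovery first. Then, on one representative line, run the same 50 starts with your current solver and with a two-dimensional subspace step spanning the gradient and a damped Gauss-Newton direction. Keep whichever reaches within two units of their common best more often per CPU hour, retaining yours if they are close. Use it for the 500 starts per line, with your likelihood, bounds and stopping settings unchanged, and inspect the waterfalls. Reserve about a fifth of the allocation, trimming starts if necessary, to push the predicted response at each candidate time up and down while refitting within your two-unit limit. Feed those extreme fits into the design calculation alongside the retained optima.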